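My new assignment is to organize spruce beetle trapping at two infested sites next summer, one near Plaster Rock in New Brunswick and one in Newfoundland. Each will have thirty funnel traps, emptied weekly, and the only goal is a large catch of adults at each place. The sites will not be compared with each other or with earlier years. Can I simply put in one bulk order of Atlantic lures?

I need two separate decisions. Plaster Rock is easy, because in infested New Brunswick stands MCOL, seudenol and spruce terpenes outcatch the Atlantic lure several times over and take far fewer *Thanasimus dubius*. I'll specify racemic MCOL and seudenol at 2 to 4 mg/day each and terpenes at 120 to 130 mg/day, at 25°C, without frontalin.

I can't assume that gain in Newfoundland. It could reflect the eastern beetles' own chemistry or a universally stronger mixture, and it isn't established beyond New Brunswick. During flight, I'll arrange those thirty traps as ten randomized blocks, with at least 15 m between traps. Each block gets the commercial lure, the MCOL and seudenol pair, and the pair with frontalin (1.5 mg/day at 20°C), all on identical terpenes. Counting beetles and predators will tell me which works there, though not why. If both candidates win, frontalin stays only if extra beetles are worth any extra predators.

So Plaster Rock gets the blend immediately, and Newfoundland keeps the commercial lure unless a candidate consistently beats it.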